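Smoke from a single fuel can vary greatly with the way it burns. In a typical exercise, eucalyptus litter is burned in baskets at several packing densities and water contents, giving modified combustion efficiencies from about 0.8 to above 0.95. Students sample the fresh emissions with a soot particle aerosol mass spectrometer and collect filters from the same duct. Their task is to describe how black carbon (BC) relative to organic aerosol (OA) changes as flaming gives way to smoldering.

The shape of this trend depends chiefly on which ions are counted. Flaming smoke is forgiving, since most of its carbon cluster signal lies in the smallest ions. At the smoldering end, as little as a tenth may lie in C₁⁺–C₄⁺. The remainder is thought to arise largely when the instrument's laser chars organic matter. An all-cluster total can thus be about ten times too large and obscure the trend.

The excess is greatest at C₅⁺, which rules out the conventional five-ion total. It also survives careful fitting and laser-off subtraction, being made of true carbon ions that appear only under the laser. The remedy is to end the sum at C₄⁺ for every basket.

Begin with a high-resolution fit of C₁⁺ to C₂₅⁺, distinguishing C₅⁺ from its neighbor C₂H₄O₂⁺ at m/z 60. Replace measured C₁⁺, which includes organic fragments, with the value predicted from C₃⁺ and the calibrant's ratio. Express the clusters at m/z 12, 24, 36 and 48 as nitrate-equivalent mass and evaluate

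BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE).

CE denotes collection efficiency. The relative ionization efficiency, RIE, must be determined with an identical ion set. Pair each BC value with OA from its own laser-on interval, because borrowing laser-off OA can bias BC/OA upward.

Two checks complete the exercise. First, display Σ(C₅–C₂₅)/Σ(C₁–C₂₅) as a function of combustion efficiency. A climb toward 0.9 with conspicuous C₅⁺ is the warning sign. Second, analyze filters spanning the conditions for thermal-optical elemental carbon (EC) and organic carbon (OC), deducting the adsorbed vapor found on quartz placed behind Teflon. The benchmark is EC/(1.8 × OC), with a measured OA/OC preferred over 1.8. Restricted BC/OA should follow it across the range, while the unrestricted version should overshoot for smoldering baskets. A single-particle soot photometer is a weaker benchmark, as its laser may also char organics.

These checks are needed because the rule rests on sparse evidence. It is not established for absolute BC mass or for fullerene-rich soot, where large clusters belong to the sample.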